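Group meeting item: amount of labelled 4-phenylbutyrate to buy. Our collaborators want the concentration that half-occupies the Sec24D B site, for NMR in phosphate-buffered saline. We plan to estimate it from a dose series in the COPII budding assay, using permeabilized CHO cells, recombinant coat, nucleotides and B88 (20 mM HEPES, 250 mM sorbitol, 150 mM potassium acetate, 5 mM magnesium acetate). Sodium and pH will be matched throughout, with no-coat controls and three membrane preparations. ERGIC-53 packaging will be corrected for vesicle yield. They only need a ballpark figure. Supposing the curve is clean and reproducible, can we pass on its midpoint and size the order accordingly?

Matched sodium and pH deal with the side effects of adding a carboxylate salt, no-coat controls remove background release, and yield correction accounts for general inhibition of budding. A clean curve could therefore reflect real displacement of ERGIC-53. Its midpoint would also depend on cargo avidity and on other Sec24 isoforms, though a modest error from these might be acceptable for a ballpark figure. Depletion of the drug by coat protein should be negligible, with micromolar protein at most and a ligand likely to act near the millimolar range.

The buffer deserves more attention. The B site recognizes carboxylates, including the free C terminus of ERGIC-53, through basic residues. Phenylbutyrate mimics that signal with a carboxylate and a hydrophobic group. Acetate offers the same charged group, and B88 contains 160 mM of it, counting two per magnesium. It should bind far more weakly, but it outnumbers a 1 mM dose by 160 to one.

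For simple competition, the midpoint rises by a factor of one plus the acetate concentration divided by its dissociation constant. An illustrative constant of 50 mM would give about fourfold, and 15 mM would give nearly twelvefold. The real value is uncertain, and successful packaging shows only that any competition is incomplete. Every membrane preparation and control shares the same acetate, so the shift would be perfectly reproducible. Phosphate-buffered saline contains none, and its chloride and roughly 10 mM phosphate cannot be assumed to compete equally.

The midpoint should therefore not be passed on as the half-occupancy concentration. There is a credible, though unproven, risk that it overstates the requirement severalfold or more. The collaborators should first titrate inexpensive unlabelled phenylbutyrate against their Sec24D in the actual NMR buffer, using a direct binding readout. The labelled order can then be sized from that dissociation constant, their protein concentration and their total sample volume.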